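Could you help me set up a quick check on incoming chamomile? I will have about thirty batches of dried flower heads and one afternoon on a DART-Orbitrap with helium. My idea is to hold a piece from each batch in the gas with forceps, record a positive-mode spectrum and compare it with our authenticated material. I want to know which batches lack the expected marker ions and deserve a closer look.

Put each piece inside a folded filter-paper cone before it goes near the gas. Dried leaf exposed bare is known to suffer heat damage and shed into the interface, and crumbly flower heads are similar enough to need the same protection. Using forceps alone risks an afternoon spent cleaning, and debris from a good batch could supply the very markers that the next batch lacks. With leaf, the cone prevents both visible contamination and visible heat damage.

1. For each batch, fold a fresh 7 cm disc of 80 g/m² filter paper in half and then in half again.
2. Open a pocket, settle 10 mg of flower into the tip and clamp the cone shut.
3. Mount it with the tip on the gas axis. A printed holder with a height stop makes this repeatable, and a 3 cm gap from source to inlet is a workable spacing.
4. Borrow the dried-leaf settings as your starting point: positive mode, helium at 3 L/min, gas at 350 °C, grid at 50 V and a 30 s exposure. Going beyond 400 °C or one minute may damage both paper and flower.
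5. Record an empty cone before and after each sample, then look at the flower and the interface.
6. If you see residue, scorching or chamomile ions in the second blank, clean up. Less material or cooler gas is the first adjustment to try.

Run your authenticated chamomile in exactly the same way. Leaf ions remain detectable through the paper, but most lose signal-to-noise, by as much as about two-thirds, so allow for weaker peaks from your flowers too.

Pass the batches that show the expected markers between clean blanks. Where a marker is missing, extract that batch and check it by LC-MS/MS before rejecting it.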